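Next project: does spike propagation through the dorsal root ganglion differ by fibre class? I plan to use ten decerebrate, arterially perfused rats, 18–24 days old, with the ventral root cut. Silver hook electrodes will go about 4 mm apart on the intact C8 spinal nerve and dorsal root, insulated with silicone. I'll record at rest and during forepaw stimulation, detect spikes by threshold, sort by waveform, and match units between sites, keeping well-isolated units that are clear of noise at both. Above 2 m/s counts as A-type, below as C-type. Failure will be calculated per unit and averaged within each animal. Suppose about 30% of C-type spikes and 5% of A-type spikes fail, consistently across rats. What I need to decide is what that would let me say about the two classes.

The paired electrodes follow a unit across the ganglion. Its delay gives conduction velocity, and a nerve spike without a root partner counts as a failure. Cutting the ventral root removes motor traffic, while requiring clear signals at both sites keeps missed detections from posing as failures.

Hook electrodes favour nearby axons, so could one class be oversampled because it lies nearer the surface? That would alter how many units of each class I collect, but each failure rate uses that unit's own spikes as its denominator. To manufacture a sixfold difference, depth in the nerve would have to predict failure strongly within a class, and I have no reason to expect that of an event occurring at the T-junction in the ganglion.

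I could therefore say that, among well-isolated units in this preparation, C-type spikes fail to cross the ganglion considerably more often than A-type spikes, about 30% against 5%. I will report the paired difference and its confidence interval, with the ten rats as replicates.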